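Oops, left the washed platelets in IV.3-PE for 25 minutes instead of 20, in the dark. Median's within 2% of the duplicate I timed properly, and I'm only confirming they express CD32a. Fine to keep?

Yes, keep it. Antibody binding is usually near its plateau by 20 minutes, so another five in the dark makes little difference. A 2% gap between medians is well within normal variation between duplicates, and it has no bearing on whether the platelets express CD32a.

Just note the 25 minute incubation in your records and use both tubes. A clear shift of the whole platelet population above your negative control is all you need for this confirmation.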